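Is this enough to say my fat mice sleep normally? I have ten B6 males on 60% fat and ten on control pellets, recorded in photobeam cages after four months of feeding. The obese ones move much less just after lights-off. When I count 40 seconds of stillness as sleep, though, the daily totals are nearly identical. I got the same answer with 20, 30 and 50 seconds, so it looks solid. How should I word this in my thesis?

Write: "Obese mice showed less locomotor activity early in the dark phase. These recordings cannot establish whether sleep differed." Support that with counts per mouse, split by light phase and into two-hour bins.

Your four cutoffs offer no reassurance, because all of them can miss the same real difference. By EEG, diet-induced obese mice typically sleep an hour or two more a day, notably in the dark. Converting beam counts into sleep can erase that excess even when the counts clearly differ. The reason is unsettled, and the evidence is limited to male C57BL/6J mice, with no correction factor available. Don't read lower counts as more sleep either, since diet can shift the two separately.

For a sleep claim, record EEG/EMG in both groups and check that the high-fat mice keep gaining weight normally. If you log beams simultaneously, you can test your scoring: take beam sleep minus EEG sleep for each mouse and phase, then subtract the lean mean from the obese mean. That is the error in your comparison.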